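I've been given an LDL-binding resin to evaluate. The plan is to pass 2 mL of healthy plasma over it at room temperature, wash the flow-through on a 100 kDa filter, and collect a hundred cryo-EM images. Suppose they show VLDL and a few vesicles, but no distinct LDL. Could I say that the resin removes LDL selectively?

I'd be arguing from absence, in images where everything through the sample's depth is overlaid. A thick population of small molecules can erase the outline of a modest particle while sparing a larger one. The flow-through will still carry plasma protein, so LDL could seem selectively removed even if the resin bound nothing. I might endorse a useless product.

In fact, that result is what untreated plasma gives. Protein stays on a 100 kDa filter despite washing, and good grids show VLDL, occasional small vesicles and only putative LDL. Cleaning up on a 35 nm size exclusion column would deplete LDL by itself, imitating success again.

I'll measure LDL and VLDL by NMR in the input and flow-through, before any filtration and allowing for dilution. Selective removal should lower LDL while sparing VLDL. The micrographs can support only the statement that VLDL and vesicles remain.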